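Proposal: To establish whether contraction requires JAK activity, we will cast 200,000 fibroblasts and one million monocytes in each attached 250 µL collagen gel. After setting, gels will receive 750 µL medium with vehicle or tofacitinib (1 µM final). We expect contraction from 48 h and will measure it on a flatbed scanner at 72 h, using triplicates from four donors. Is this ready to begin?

Review: The aim concerns an entire multiday process, but the design perturbs it from just one starting point. Cultures can shift their dependence from signal to signal as they develop, and an initial treatment cannot be presumed to test the later phases.

Here, tofacitinib supplied with the first medium is expected to leave contraction intact, and you would report that JAK is dispensable. Yet the same concentration introduced at 24 h blocks most contraction. The reason is unresolved, and TGF-β receptor inhibition has the reverse timing, so each drug's schedule needs testing.

Please revise before starting. Add gels that spend their first day without inhibitor and then receive 10 µL of 100 µM tofacitinib in their existing medium. Match vehicle at both times, and include 5 µM SB-505124 at 0 h as a TGF-β receptor control. Verify that vehicle gels are still uncontracted at 24 h, and designate the delayed arm as the principal test of JAK.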